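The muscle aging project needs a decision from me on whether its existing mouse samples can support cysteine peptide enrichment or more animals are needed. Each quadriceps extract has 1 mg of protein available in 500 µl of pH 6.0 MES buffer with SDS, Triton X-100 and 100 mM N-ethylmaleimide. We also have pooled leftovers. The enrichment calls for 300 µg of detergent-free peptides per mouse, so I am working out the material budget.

The decision turns on what survives cleanup. I would use SP3, ethanol-driven capture on carboxylate magnetic beads. If I assumed that acidity and repulsion between negative surfaces left most protein dissolved, I would request more mice. That assumption exaggerates binding loss severalfold. Denatured protein in this buffer should be about 90% captured or better, and the blocking reagent should barely affect yield.

Capture is only the first stage, though. Allowing for washes, digestion and elution, I will budget peptides at half the input: 1,000 µg × 0.5 = 500 µg. That clears 300 µg, so the existing extracts should suffice.

Before promising this, I will process the leftovers. I will put 500 µl of sheared extract, still at pH 6.0, on 5 mg of drained beads, add 500 µl of ethanol, shake, separate and wash five times with 80% ethanol. Digestion takes 10 µg each of trypsin and Lys-C, followed by two pooled elutions. A supernatant gel will check capture, and a separate peptide assay will check my budget.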